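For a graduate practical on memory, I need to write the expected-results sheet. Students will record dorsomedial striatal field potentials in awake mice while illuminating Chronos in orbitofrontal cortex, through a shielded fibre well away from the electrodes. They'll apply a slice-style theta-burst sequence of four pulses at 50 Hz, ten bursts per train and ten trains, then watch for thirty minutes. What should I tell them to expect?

Light striking the electrodes is the usual fear with beginners, but the distant, shielded fibre takes care of that.

I'm less comfortable that I was about to forecast one preparation's behaviour from another's. A familiar protocol comes to be named for its outcome, and it's easy to forget that the outcome belonged to the tissue and conditions as well. Changing those may preserve the effect or erase it.

Theta-burst does potentiate some pathways in awake mice, such as the thalamic input to cingulate cortex. In ours, it can leave responses near control levels. If I promise a rise, I could be wrong by nearly its whole size, and students with good recordings will think they've botched them. Predicting a fall is no safer. Fifteen minutes at 5 Hz also does little here, while five minutes at 60 Hz gives strong depression, but that is 45 times as many pulses as our sequence.

My draft will therefore say to expect little or no change. It will add that the evidence is slim, that small or late effects remain possible, and that labs get different results for unknown reasons. Before printing it, I'll check on our rigs, with a 30-minute baseline, test pulses at 0.2 Hz and time-matched mice receiving no induction, comparing animal averages. I'll also add a five-minute 60 Hz block after the observation period, which should show students that a response unmoved by theta-burst can still change.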